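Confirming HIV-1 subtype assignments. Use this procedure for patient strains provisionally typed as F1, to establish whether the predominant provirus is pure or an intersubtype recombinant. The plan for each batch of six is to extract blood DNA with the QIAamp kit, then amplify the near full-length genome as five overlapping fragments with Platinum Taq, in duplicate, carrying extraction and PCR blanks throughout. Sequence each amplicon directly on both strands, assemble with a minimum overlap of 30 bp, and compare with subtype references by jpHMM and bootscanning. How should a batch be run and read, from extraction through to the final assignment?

F1 throughout indicates a pure strain, while a subtype switch supported by both jpHMM and bootscanning indicates a recombinant. Extract all six samples, amplify in duplicate, require clean blanks, then sequence both strands, assemble and analyse.

Dual infection could mimic recombination if different fragments amplified different strains. However, that would usually leave mixed bases, discordant duplicates, mismatched overlaps or switches exactly at fragment joins. Re-amplify across any such join. Sporadic Taq errors disappear in the direct-sequencing consensus.

With clean traces and agreeing duplicates and overlaps, the straightforward assignment holds. Report the predominant provirus as pure F1 or, where breakpoints lie within amplicons, as recombinant, giving parental subtypes and HXB2 coordinates.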